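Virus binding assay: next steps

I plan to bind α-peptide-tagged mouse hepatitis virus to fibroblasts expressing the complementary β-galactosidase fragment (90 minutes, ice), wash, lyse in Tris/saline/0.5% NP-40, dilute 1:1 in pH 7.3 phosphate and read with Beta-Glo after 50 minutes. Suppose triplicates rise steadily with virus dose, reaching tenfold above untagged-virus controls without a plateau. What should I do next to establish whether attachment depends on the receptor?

Let's follow the sample through. Ice permits attachment while preventing uptake, and washing removes free virus. NP-40 then opens both cells and viral envelopes so that the fragments can meet. Could it also suppress the enzyme? It is a mild non-ionic detergent that β-galactosidase tolerates well, and we dilute it to 0.25% before adding Beta-Glo. Tris, saline and pH 7.3 phosphate are also compatible. Any modest inhibition would be equal across wells, and our tenfold, dose-dependent signal shows that ample activity survives.

The surfaces matter more, because tagged material stuck nonspecifically to cells or plastic would also complement after lysis, and untagged virus cannot reveal that. However, the missing plateau is not evidence of nonspecific binding, since our doses may simply be well below receptor saturation.

We can therefore keep the assay and perturb the receptor. We should preincubate cells with a blocking antibody against CEACAM1a, such as CC1, or an isotype control, keep it present during binding, and repeat a few doses in the rising range. Ideally, we would confirm with receptor-knockout and rescued cells expressing equal amounts of the complementary fragment. A specific fall towards background establishes receptor-dependent attachment, while the remainder estimates receptor-independent sticking, provided blockade is complete.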